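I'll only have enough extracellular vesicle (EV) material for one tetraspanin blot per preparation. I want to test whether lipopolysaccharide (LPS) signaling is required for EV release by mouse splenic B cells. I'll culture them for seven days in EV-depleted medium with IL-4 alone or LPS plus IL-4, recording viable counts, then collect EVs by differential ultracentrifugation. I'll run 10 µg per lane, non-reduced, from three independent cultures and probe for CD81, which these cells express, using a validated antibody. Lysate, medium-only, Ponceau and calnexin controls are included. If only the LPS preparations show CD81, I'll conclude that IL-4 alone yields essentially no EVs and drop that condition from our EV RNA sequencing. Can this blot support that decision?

Let's see what an empty IL-4 lane would mean. The antibody is validated, the gel is non-reducing, and lysate and Ponceau cover detection and transfer. Medium-only covers serum carryover, so I'm not worried about a simple technical failure.

But what else is LPS doing? It drives activation, proliferation and survival, so after seven days you'll have very different populations. Viable counts help with cell number, although loading 10 µg from each discards the information about yield. If the IL-4 pellet contains more debris from dying cells, its EVs get diluted. Calnexin may flag that, but it can't tell you how many vesicles are there.

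Then there's CD81 itself. You're using it to count vesicles, but it's also cargo, and activation can change both its abundance and its sorting into EVs. Finding it in lysate doesn't mean it gets exported under both conditions. So LPS could switch on CD81 loading while IL-4 cells release plenty of vesicles with little or none. That would give exactly the blot you're describing, in all three cultures, and none of your controls would distinguish it from absent release.

Would another tetraspanin help? It could be regulated too, and you only have one blot. And for sequencing, those CD81-poor vesicles might carry the very RNA differences you'd want to find.

So no, the blot could show that LPS increases CD81 per microgram of pellet, but it can't justify dropping IL-4 alone. Keep that condition in the sequencing plan. Before lysis, save a small aliquot of each preparation for particle counting, normalized to viable cells and compared with processed medium with and without LPS, since LPS can form particles itself. Check by electron microscopy that the particles are vesicles, and judge release from those measurements.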